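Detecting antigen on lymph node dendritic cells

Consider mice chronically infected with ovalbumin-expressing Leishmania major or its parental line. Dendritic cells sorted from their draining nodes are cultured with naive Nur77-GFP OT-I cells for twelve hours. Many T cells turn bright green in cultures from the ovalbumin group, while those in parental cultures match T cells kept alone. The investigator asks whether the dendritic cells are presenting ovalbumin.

Nur77-GFP can miss recognition when expanded cells are examined a week after transfer into chronically infected animals, and dye dilution should then decide. Here, naive cells are read at twelve hours, so they carry no signal from earlier expansion and have had little time to lose a new one. The parental cultures also remain at baseline. The ordinary reading therefore holds. Set a threshold on unstimulated reporter cells, calculate the percentage above it, and subtract the parental mean from the ovalbumin mean. A reproducible increase demonstrates presentation.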